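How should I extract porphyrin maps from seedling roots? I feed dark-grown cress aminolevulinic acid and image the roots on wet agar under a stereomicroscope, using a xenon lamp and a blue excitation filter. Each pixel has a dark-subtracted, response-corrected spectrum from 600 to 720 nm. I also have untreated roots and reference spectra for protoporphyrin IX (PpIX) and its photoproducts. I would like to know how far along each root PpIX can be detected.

Most people would first fit the references over a falling background, because autofluorescence fades toward the red. However, white lamp light can leak through your filter and reflect off wet roots and agar. This contribution can rise with wavelength, and neither of your corrections removes it. A background forbidden to rise then inflates the uncertainty and probably underestimates faint PpIX.

Fit each pixel with this model instead:

F(λ) = a·PpIX(λ) + Σcₖ·Pₖ(λ) + b₀ + b₁(λ − 660)/60.

Keep a and the photoproduct amplitudes cₖ nonnegative. Leave b₀ free and, above all, let b₁ take either sign.

Compute the covariance s²(AᵀA)⁻¹ from the residual variance s² and design matrix A. Call a pixel positive when a exceeds its 99.99% confidence half-width, roughly four standard errors.

Experience with this model is limited and comes from surgical imaging, so inspect residuals from untreated roots and glints. Add curvature or a measured leakage spectrum only if a pattern persists. To measure any bias, add known PpIX signals to your untreated spectra and refit.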